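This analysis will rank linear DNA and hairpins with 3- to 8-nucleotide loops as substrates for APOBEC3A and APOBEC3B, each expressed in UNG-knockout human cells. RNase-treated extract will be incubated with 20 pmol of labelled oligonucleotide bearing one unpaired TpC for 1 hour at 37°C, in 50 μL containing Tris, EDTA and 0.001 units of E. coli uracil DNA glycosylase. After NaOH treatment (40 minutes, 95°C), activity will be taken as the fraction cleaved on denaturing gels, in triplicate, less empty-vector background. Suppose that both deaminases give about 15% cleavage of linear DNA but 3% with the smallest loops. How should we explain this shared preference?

The obvious reading is that both deaminases prefer linear DNA about fivefold over tight loops. However, cleavage also requires uracil excision, and E. coli glycosylase works poorly on uracil in small hairpin loops. That would be harmless with the enzyme in large excess, but here it is scarce. On a common definition of one unit as 60 pmol per minute, 0.001 units releases roughly 3.6 pmol in an hour from a good substrate. The 15% cleavage of linear DNA represents 3 pmol, close to that capacity, and the knockout extracts supply no UNG to help. Subtracting empty-vector background cannot correct for unexcised uracil.

The shared pattern therefore probably reflects the shared glycosylase, especially since APOBEC3A normally favours small loops. We will not rank substrates from these data. We will stop the deamination reaction, add several units of glycosylase, and confirm near-complete cleavage of a synthetic uracil-containing version of every substrate. Only differences that remain under those conditions will be attributed to the deaminases.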